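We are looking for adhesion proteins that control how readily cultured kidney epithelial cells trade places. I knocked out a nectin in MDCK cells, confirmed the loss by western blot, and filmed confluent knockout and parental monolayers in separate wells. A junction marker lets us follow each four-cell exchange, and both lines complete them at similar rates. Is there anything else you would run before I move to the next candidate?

Yes, grow the two lines together. In your present wells, every cell has neighbors like itself. If exchange depends on which of several competing contacts is more adhesive, a pure knockout sheet can behave normally even though the protein has considerable influence.

1. Label the knockout line and mix it thoroughly with parental cells before plating. Try several ratios to obtain isolated mutant cells and small patches. Include labeled parental cells mixed with unlabeled ones to check the label itself.
2. Identify quartets at the start of each movie, before you know their fate. Record the genotype of all four cells and everything touching them. Adhesion at the perimeter can matter even when the protein is undetectable at the shrinking junction.
3. Split the quartets by whether knockout cells occupy the separating pair, the approaching pair, or the surrounding ring. Distinguish one knockout from two within each pair. This split matters most, because a well-wide average can look nearly normal while one arrangement often fails.
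4. Use parental movies to set a window long enough for an exchange to finish. Then score each quartet as keeping its junction, stuck at a four-way vertex, completed, or abnormally sorted. Divide those without normal completion by the total in each class.
5. Compare each class with wholly parental neighborhoods in the same well and with pure knockout sheets at matching density. Many cultured quartets never exchange anyway, so look for failure above those baselines.
6. Stain for the nectin and repeat the mixing with a knockout of its binding partner, checking whether both fit the sensitive positions.

The precedent is narrow and comes from the fly eye, so your cultures may differ. Excess failure in mixed neighborhoods would indicate that an imposed difference disturbs exchange, leaving open whether normal cells use such differences. If every class is adequately sampled and unaffected, you can move on with much better grounds.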